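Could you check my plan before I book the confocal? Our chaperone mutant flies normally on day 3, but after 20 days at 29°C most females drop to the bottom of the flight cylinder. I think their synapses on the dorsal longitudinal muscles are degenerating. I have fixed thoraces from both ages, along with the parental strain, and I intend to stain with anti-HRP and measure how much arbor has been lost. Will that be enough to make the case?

No, because in mutants like yours the arbor often lengthens or stays level while its synapses deteriorate, and HRP stains the membrane regardless. Add antibodies against Synapsin and dPak. In matched imaging volumes, pick boutons using only HRP, so that those lacking markers still count. For each marker, calculate 100 × positive boutons / all boutons, with a threshold fixed from young parental flies. Then test the genotype-by-age interaction. A steeper fall in the mutant supports defective synaptic maintenance even if its branches have grown. Keep length as a secondary measurement, tested in both directions.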